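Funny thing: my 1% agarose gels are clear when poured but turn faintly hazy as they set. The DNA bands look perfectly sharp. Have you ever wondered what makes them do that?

That haze is normal, and it comes from the gel network forming. In hot solution, agarose exists as separate, flexible chains that are too small to scatter much light. As it cools through roughly 35 to 40 °C, the chains form helices and gather into thicker bundles with water-filled pores between them. That uneven structure is coarse enough to scatter a little light, so the gel looks faintly milky, often with a bluish tinge against a dark background. The same pores sieve your DNA, and with sharp bands there is nothing to fix.

You can expect the haze to vary in a few ways:

1. Higher percentage gels look cloudier because there is more agarose to scatter light.
2. Thicker gels look cloudier because the light has further to travel through them.
3. Different grades vary, and low-melting agarose is often clearer because it forms finer bundles.

If you remelt a gel, it will clear again, though only at around 85 to 95 °C, because the bundles hold together well above the temperature at which they formed.

The haze also makes a handy setting indicator. Once it is even across the tray, usually after 20 to 30 minutes, give the gel another ten minutes or so before pulling the comb and you should get clean wells.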